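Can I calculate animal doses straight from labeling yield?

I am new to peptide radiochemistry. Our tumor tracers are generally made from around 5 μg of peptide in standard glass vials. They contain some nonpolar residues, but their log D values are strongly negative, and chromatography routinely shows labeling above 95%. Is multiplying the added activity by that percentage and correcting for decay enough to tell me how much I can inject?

Chromatography reports only on dissolved tracer. At that mass, nonpolar residues can leave over 80% stuck to glass despite a negative log D. Evidence is limited, so measure recovery yourself as decay-corrected withdrawn activity divided by starting activity, and multiply your estimate by it. Until then, assume under one fifth.

Try silanized vials with 5, 15 and 30 μg against your usual vial. Modest extra peptide need not hurt imaging, since tumor uptake can peak at intermediate molar activity. Confirm your range by biodistribution.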